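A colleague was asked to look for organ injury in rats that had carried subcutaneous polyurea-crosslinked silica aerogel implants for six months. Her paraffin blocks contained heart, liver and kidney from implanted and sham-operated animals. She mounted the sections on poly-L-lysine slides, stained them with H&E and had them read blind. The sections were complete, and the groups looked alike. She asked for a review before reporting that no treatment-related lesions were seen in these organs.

Her preparation is appropriate. Slide coating becomes a concern when a section passes through the aerogel itself, which readily separates from poly-L-lysine, silane or Superfrost early in staining and leaves an empty space. Such sections call for egg albumin-coated glass. Her blocks hold only organs distant from the implant, so there was no implant slice or interface to lose. Poly-L-lysine holds these tissues well, and nothing needs recutting. She should submit the finding as written for the three organs examined.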